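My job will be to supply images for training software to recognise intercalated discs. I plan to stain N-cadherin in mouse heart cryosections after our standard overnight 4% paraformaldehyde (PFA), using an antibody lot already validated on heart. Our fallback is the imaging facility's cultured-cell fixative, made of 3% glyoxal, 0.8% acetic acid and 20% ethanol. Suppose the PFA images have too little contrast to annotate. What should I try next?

Anyone would question the antibody first, but this lot has been validated on the right tissue.

What bothers me is that the fallback was worked out on another sort of sample, and I'd be adopting all of it at once. A borrowed method can contain both the improvement I need and an extra that defeats it in my material. If the two cancel, I see no change and cross the whole approach off my list.

Here glyoxal is the improvement and acetic acid is the extra. In mouse heart, 0.8% acid drags N-cadherin signal-to-noise down roughly sixfold, to about where overnight PFA leaves it, and including ethanol doesn't bring it back. No one has established why. I would get a second faint set of images, decide that fixation wasn't the problem, and perhaps train the software on guessed outlines.

My next attempt should therefore be plain 3% glyoxal, leaving out both acid and ethanol. I'll dilute 3.75 mL of 40% stock with 46.25 mL PBS and write down the pH. New hearts will be perfused with PBS and then fixative, and immersed overnight at 4°C. I'll run 15-minute and overnight PFA alongside, and compare peak-to-valley ratios across the discs. If the facility wants its additives considered, I'll test each separately against the plain solution before collecting any training images.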